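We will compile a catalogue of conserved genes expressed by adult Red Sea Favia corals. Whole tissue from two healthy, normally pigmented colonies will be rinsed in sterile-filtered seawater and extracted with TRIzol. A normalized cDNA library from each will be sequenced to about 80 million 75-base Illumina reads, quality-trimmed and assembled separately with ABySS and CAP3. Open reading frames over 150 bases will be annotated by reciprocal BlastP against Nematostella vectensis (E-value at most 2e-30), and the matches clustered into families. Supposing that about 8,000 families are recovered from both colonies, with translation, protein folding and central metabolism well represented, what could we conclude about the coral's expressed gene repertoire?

Normally pigmented Favia tissue is packed with dinoflagellate symbionts. They live inside the coral's cells, so rinsing will not remove them, and their RNA will enter both libraries. The Nematostella filter cannot exclude them, because algal ribosomal proteins, chaperones and metabolic enzymes are often conserved enough to pass 2e-30 easily. Requiring reciprocal best hits helps where the coral copy is well assembled, but an algal sequence can win where that copy is fragmented or missing. Recovery from both colonies is no safeguard, since both carry symbionts.

We would therefore read the 8,000 families as a conserved catalogue of the coral and its symbionts together. Most are probably coral, but the origin of translation, folding and metabolic sequences is especially uncertain.

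Before attributing genes to Favia, we will compare each contig against both stony coral and Symbiodiniaceae references, assign it by the clearly better match, and use GC content as supporting evidence. We will then recluster the coral sequences and report that count, listing algal and ambiguous sequences separately.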